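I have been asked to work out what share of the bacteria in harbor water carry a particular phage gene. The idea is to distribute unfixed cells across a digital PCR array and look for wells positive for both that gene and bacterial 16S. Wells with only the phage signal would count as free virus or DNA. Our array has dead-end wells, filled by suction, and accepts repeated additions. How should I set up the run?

Everything depends on each cell reaching its well whole. PCR reagents lyse Neisseria gonorrhoeae, and if their alkalinity is to blame, some marine species might be vulnerable too. Early rupture could separate phage genes from their hosts and make carriage look rarer than it is. Quick pipetting would still leave some contact.

I can avoid that contact altogether before partitioning. I'll dilute the cells in a PCR-compatible medium that keeps them intact, aiming for roughly one per ten wells. I'll draw in that suspension alone, then the PCR mix, then oil immediately, and start cycling with 10 minutes at 95°C. Cell-free filtrate will show the extracellular background, and I'll subtract the double positives expected by chance.

This order works for cultured gonococci, but with harbor bacteria it may offer nothing over a fast premix. I'll split one sample and run both ways in replicate at equal input. Fewer doubles or more singles after premixing would indicate distortion. Meanwhile, I'm writing the protocol with the cells going in first.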